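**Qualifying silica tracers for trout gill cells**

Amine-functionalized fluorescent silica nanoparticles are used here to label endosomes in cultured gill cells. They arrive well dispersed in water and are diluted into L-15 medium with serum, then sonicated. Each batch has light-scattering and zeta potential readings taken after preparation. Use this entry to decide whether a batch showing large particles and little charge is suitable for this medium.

Rejecting the batch now could blame the medium for clusters made by sonication. This happens with aminated polystyrene; for silica, it needs checking.

1. Divide a fresh dilution, vortexing one portion and sonicating the other, because low charge alone does not prove aggregation is inevitable.
2. Size both at once, including a medium blank to identify serum signals.
3. Omit sonication if it alone adds larger peaks. If both portions fail, review stock, concentration and medium.
4. Measure again after the labeling period, since good suspensions can deteriorate.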